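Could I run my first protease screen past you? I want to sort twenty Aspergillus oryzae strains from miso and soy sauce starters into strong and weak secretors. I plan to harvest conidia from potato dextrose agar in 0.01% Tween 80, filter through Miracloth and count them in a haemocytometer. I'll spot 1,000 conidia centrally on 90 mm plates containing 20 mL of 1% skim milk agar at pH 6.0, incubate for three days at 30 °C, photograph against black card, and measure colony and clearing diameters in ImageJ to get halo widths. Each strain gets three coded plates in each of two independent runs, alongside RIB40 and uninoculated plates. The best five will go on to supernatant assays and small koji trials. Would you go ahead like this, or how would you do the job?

Your counted inoculum and fixed agar volume remove two common sources of variation in halo size, and the trace of Tween carried over is unlikely to matter. Acid production can alter the opacity of milk without proteolysis, but I would not expect that to dominate without added sugar. A pH of 6.0 favours the neutral and alkaline proteases over the acid ones, which is reasonable for a first look at koji strains.

The more serious difficulty is that the source of the enzyme moves. A. oryzae spreads quickly, reaching very roughly 30 to 50 mm across in three days at 30 °C, so its margin advances several millimetres a day. That is comparable to, or faster than, the distance a protease diffuses through agar in the same time. Much of the clearing may therefore lie beneath the mycelium, leaving a thin rim or none at all. A fast-growing strong secretor can overrun its own halo, while a slow-growing modest secretor displays a wide one.

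Subtracting colony diameter does not correct this, and a diameter ratio would also reward small colonies. RIB40 and the second run would show that the pattern is reproducible without showing that it reflects secretion. Your follow-up assays could reject poor strains among the chosen five, but could not recover good ones already discarded. Restricting the colonies with Triton X-100 might help, although strains may respond differently to the detergent.

With only twenty strains, I would make one change and move your enzyme assay forward to replace the halo as the selection step. Inoculate equal numbers of conidia from every strain, including RIB40, onto a few grams of your steamed koji substrate, grow for about two days at 30 °C, and extract in a fixed volume of buffer. Choose your five by azocasein activity at pH 6.0 per gram of starting substrate. I am fairly confident that halo widths risk misranking these strains, though how badly depends on how much their growth rates differ.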